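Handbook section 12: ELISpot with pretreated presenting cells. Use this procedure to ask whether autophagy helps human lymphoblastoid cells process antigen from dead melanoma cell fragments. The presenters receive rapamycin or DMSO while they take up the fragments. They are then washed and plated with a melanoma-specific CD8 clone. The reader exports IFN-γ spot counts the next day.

1. Plan for fewer spots. Limited evidence indicates that rapamycin can suppress responses despite washing and normal viability, uptake and MHC-I.
2. Include minimal-peptide wells for every treatment, because they reveal suppression unrelated to processing. Match both antigens below saturation, since excess peptide masks losses.
3. Calculate R = drug spots / DMSO spots per antigen and experiment. Test D = ln R(fragments) − ln R(peptide) against zero, which cancels suppression if it scales both equally.
4. Measure labelled-fragment uptake. Only a difference that uptake cannot explain supports altered processing.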